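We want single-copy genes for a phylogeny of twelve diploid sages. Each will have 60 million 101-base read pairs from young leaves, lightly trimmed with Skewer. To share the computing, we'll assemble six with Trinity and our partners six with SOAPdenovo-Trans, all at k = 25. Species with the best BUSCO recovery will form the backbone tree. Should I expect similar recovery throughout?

Uneven sampling is the usual fear, but your tissue and depth are matched.

Look instead at the single preparation feeding two different methods. A standard condition seldom sits equally near everyone's optimum, and whoever is farthest away gets marked down. Wall-degrading enzymes compared in one buffer show this: an acid-loving enzyme barely damages a leaf at neutral pH, though it softens it readily in acid.

Light trimming is your buffer. It suits Trinity, but can roughly halve SOAPdenovo-Trans's recovery at k = 25, probably because surviving errors or adapters upset its graph. Expect your partners' species to look poorer, and to risk exclusion despite good libraries.

Either use Trinity throughout or fit the trimming to the assembler. Your partners should run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, although nearly a quarter of their reads may go. On those reads, k = 21 or multiple k-mers can bring SOAPdenovo-Trans up to Trinity or beyond, so compare them on one species before dividing the work.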